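Testing purified calcium sensors is meant to identify the best one for imaging cells. Yet common buffers omit magnesium, which brightens each variant's baseline to a different degree, so a superior sensor can look ordinary and be discarded. Simplifying a test can remove the condition that separates the candidates.

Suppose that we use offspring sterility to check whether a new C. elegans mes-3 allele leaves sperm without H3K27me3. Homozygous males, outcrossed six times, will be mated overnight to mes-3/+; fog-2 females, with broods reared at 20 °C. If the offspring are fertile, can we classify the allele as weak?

The assay must first be able to separate strong from weak. Our alleles are the sensors and the mothers are the buffer, so an unsuitable background could make us discard a null. Sterility reportedly needs maternal fem-2(ts) as well as mes-3/+. The reason is unknown, and fog-2 remains unvalidated. Before classifying an allele:

1. Shift mes-3(bn35)/hT2-GFP; fem-2(b245ts) L4s to 24 °C and collect their feminized GFP-positive daughters.
2. Cross these to new-allele homozygotes, bn35 homozygotes and heterozygous controls, mating and rearing at 15 °C.
3. Require low control sterility, and mostly sterile offspring from bn35 homozygous fathers, heterozygous offspring included.
4. If only the original design gives fertile broods, investigate maternal genotype and temperature before zygotic rescue.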